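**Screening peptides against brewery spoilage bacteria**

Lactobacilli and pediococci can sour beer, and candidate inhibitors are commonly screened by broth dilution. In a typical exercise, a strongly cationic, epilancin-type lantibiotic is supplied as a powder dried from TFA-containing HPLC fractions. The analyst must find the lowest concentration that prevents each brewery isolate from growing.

Begin by replacing the powder's trifluoroacetate counterions with chloride. Dissolve it in 2 mM HCl, freeze it and lyophilize to dryness, completing three or more cycles. Then prepare and quantify a stock in sterile water. Going directly into water retains trifluoroacetate, which can inflate the MIC at concentrations that leave bacteria unaffected, so a useful inhibitor may be rejected. Support for this practice is limited to epilancin 15X. Confirm the benefit for a new candidate by assaying equimolar amounts of both salts in replicate.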